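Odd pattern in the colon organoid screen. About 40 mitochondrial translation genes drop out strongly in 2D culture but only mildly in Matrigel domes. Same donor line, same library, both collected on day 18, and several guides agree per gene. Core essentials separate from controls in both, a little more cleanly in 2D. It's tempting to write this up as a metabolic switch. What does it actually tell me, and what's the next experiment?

So far it shows weaker depletion in domes, and my first suspect is fewer cell divisions. Mitochondrial translation knockouts drop out late because existing ribosomes and respiratory complexes must dilute away, so a slower culture can spare them while still losing core essentials. The cleaner separation in 2D fits that.

1. Estimate doublings from your passage counts, then plot dome against 2D gene effects and fit a smooth curve. Simply dividing by doublings can create false differences, because depletion can start late or plateau. Use the curve to compare the 40 genes with other essentials that deplete similarly in 2D. If they all weaken together, weaker selection is the likely explanation. If only the mitochondrial genes do, that's encouraging, though lag remains possible.
2. Run a competition assay with two guides each against three or four hits, plus cutting controls and a core essential. Edit one population, split it between formats, and sample at about 0, 4, 8 and 12 doublings. Use identical medium, since glucose, pyruvate and uridine all affect tolerance of respiratory defects.
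3. If the gap persists at matched doublings, confirm comparable loss of MT-CO2 protein, then test 2D at 3 to 5% oxygen and small versus large domes, because dome interiors can be hypoxic. A chloramphenicol dose response, scored at matched doublings, provides an independent check.

Curves that overlap when plotted against doublings point to growth kinetics. I'd reserve "metabolic switch" for a persistent gap backed by oxygen consumption and lactate measurements.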